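The Pitx3-eGFP reporter is meant to light up dopamine neurons so that they can be sorted from mouse midbrain. It also lights up neurons with little or no dopamine machinery. These enter the sorted pool, and their transcripts get credited to dopamine cells.

A routine PCR is meant to identify Listeria serotypes by their band patterns. Some strains of other serotypes have gained or lost marker genes and give the 1/2b pattern, so 1/2b is overcounted. In both cases, a label belongs to more things than its users assume.

**Exercise**

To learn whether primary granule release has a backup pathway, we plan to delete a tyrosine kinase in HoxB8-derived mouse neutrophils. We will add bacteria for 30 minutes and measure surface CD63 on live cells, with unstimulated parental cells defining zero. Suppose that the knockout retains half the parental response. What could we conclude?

**Solution**

One label again stands for one population, and anything else bearing it will be counted too. Primary granules correspond to the dopamine neurons or true 1/2b strains, and other CD63-bearing vesicles to the unwanted extras. Their arrival at the surface could suggest a backup pathway where none exists.

In these cells, about half the CD63 signal can persist when release of the granule enzyme myeloperoxidase (MPO) is fully blocked, probably because of those vesicles. The evidence is limited and the gap depends on the pathway, so it cannot simply be subtracted. Separately, kinase loss can lower resting CD63, making a parental baseline exaggerate inhibition. We could conclude only that stimulated knockouts display less CD63.

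To judge release, give each genotype unstimulated and stimulated wells. Chill, spin and measure supernatant MPO by ELISA, starting at a dilution of 1:30 to 1:50. Divide the knockout's rise over its own baseline by the parental rise, and propose a backup pathway only if MPO release persists across at least three independent experiments.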